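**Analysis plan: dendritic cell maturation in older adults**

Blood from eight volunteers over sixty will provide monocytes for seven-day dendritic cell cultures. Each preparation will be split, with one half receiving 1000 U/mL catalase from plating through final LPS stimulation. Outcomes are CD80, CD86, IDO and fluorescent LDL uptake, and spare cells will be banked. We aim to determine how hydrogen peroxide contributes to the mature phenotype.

**Rationale.** The catalase arm will not be presumed to be a low-oxidant condition. Over days, extracellular scavenging can raise the intracellular signal by roughly half, apparently through increased production. A simple two-arm comparison could thus assign the phenotype to the wrong direction of change. Supporting evidence is sparse, so we will determine that direction in our donors.

**Treatment verification.** Supernatant H₂O₂ will be quantified using Amplex UltraRed and peroxidase. This assay alone will determine whether scavenging succeeded.

**Intracellular outcome.** Cells from the same cultures will be stained with CellROX on days one and seven, with LDL uptake measured alongside because it can change within a day. We will subtract each arm's unstained median from its stained median and calculate one catalase/control ratio per volunteer.

**Primary causal test.** Each volunteer will contribute six conditions: catalase present or absent, combined with vehicle, DPI to inhibit NADPH oxidases, or the mitochondrial antioxidant MitoQ. Titrations around 10 µM DPI and 20 nM MitoQ will identify doses that reduce fluorescence and preserve viability. If suppression returns catalase-treated cells toward control values and narrows the gap between arms, we will implicate increased intracellular oxidants. If it reproduces or amplifies the catalase phenotype, we will favor oxidant loss.

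**Feedback.** We will block LDL uptake with antibodies to LRP1 or the LDL receptor, then remeasure CellROX and CD80/CD86. A lower oxidant signal would suggest that uptake helps sustain it. Both arms require antibody titration, since 10–15 µg/mL may reduce these markers in controls.

**Specificity.** Glutathione peroxidase will serve as a second scavenger, although its effect may be weaker. We will also include inactivated catalase and endotoxin testing.

**Reporting.** Conclusions will concern an intracellular oxidant signal of undetermined identity and origin, because CellROX is not H₂O₂-specific and DPI also inhibits mitochondrial flavoproteins.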